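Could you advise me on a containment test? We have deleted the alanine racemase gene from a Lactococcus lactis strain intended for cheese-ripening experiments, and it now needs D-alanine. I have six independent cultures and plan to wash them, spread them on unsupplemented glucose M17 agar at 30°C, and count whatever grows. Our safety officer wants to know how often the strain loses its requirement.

Colony counts include only escapees whose walls hold up on the agar, and cells barely making D-alanine may burst. Split each washed culture between your usual agar and a version with 100 g/L sucrose and 5 mM magnesium sulfate. Check that both support growth with D-alanine, and take viable counts there. Wait for selective counts to plateau, confirm colonies on their original medium, and divide by viable cells plated. Give your officer both frequencies, resting the claim on the higher. E. coli can show a roughly tenfold gap, but only your paired plates can tell you whether Lactococcus has one.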